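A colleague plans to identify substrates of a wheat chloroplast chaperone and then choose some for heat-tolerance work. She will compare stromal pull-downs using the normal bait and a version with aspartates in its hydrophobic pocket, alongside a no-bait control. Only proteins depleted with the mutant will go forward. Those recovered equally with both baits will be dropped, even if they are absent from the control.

Binding that survives one charged substitution can still be sensitive to the mutated site. Overexpressed human TRC40 retains golgin-84 with groove aspartates but loses much of it with lysines. If the wheat pocket is similarly selective, her filter would discard promising substrates. She should make the lysine counterpart and blot every survivor, irrespective of sequence, across no-bait, normal and both mutant pull-downs together, normalized to bait. Proteins that both mutants retain above background merit a search for another site. Those depleted with either should join the heat-tolerance shortlist.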